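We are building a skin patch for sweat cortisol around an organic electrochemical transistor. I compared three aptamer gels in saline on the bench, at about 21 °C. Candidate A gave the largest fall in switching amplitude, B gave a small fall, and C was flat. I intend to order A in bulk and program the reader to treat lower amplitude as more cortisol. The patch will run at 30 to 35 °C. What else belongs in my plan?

Hold the order until you have compared all three at skin temperature. These devices evidently detect the capacitance change caused by refolding, which is how uncharged cortisol registers in saline. Warming can alter the aptamer's starting shape, so A could go silent or raise the amplitude while still binding, and C could become useful.

Prepare triplicate gels and equally loaded nonspecific DNA controls in one buffer. Control the gel itself at 21, 25, 30, 33 and 35 °C. For every setting, obtain a steady cortisol-free amplitude ΔV₀, then titrate upward, allowing 15 minutes per addition. Calculate R = ΔV − ΔV₀. Never take absolute values, which would hide a reversal.

For responses well above the controls, fit R = Rmax·c/(KD + c) against free cortisol c to obtain an apparent KD. Confirm that transfer curve shifts agree, and sample more closely wherever R approaches zero.

Buy the candidate with a strong, consistent sign across 30 to 35 °C, and program that sign. Few aptamers have been examined this way, so you cannot borrow anyone else's reversal temperature.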